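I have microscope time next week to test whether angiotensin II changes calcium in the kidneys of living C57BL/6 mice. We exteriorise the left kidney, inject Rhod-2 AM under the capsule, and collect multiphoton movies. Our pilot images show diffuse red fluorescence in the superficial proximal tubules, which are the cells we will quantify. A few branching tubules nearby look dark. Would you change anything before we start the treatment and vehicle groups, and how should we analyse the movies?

A hasty verdict that the dark tubules mean failed loading would throw away a suitable preparation. Those branching profiles are probably collecting ducts, which take up almost no Rhod-2 AM from a subcapsular injection. If they were your target, their flat traces would be uninformative and you would need tubular or interstitial micropuncture. You are measuring proximal tubules, which this route does load, so keep your injection and proceed as follows.

1. Stabilise the kidney, give the dye as in your pilot, and leave about 30 minutes for the ester to be cleaved.
2. Confirm segment identity with an intravenous bolus of filterable green tracer. Proximal lumens fill early, ahead of distal ones.
3. Check that the chosen cells are clearly brighter than proximal cells in uninjected tissue at the same settings, since this segment is autofluorescent. Omit injured cells and those with a granular mitochondrial pattern.
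4. Run an untreated movie for the full planned duration to check that focus and fluorescence hold steady.
5. Image at about 1 Hz for equal periods before and after angiotensin II. Give control mice the same volume of vehicle on the same schedule.
6. Correct for movement and calculate (F − background)/(F₀ − background) for each cell, where F₀ is its raw resting fluorescence during the baseline.
7. Follow luminal diameter as a rough guide to flow. Angiotensin II affects renal haemodynamics, so a calcium change need not be a direct action on the epithelium.
8. Finish with a positive control, such as local ATP, before scoring cells as unresponsive.
9. Average the changes in mean signal and peak frequency within each mouse, and compare those animal values between groups.

Report the outcome as a proximal tubule result. The unstained neighbours do not weaken it, and they give you no reason to add a more invasive loading procedure.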